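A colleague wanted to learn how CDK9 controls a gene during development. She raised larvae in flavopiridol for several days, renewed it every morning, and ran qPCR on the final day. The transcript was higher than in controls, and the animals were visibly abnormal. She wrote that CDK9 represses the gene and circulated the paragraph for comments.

Her conclusion assumes that the kinase was still blocked and that the transcript had never fallen. Neither is assured. Phosphorylation can return under renewed drug while deformities persist, and mRNA can overshoot even under sustained inhibition.

She should repeat the exposure, measuring the transcript and phospho-Ser2 relative to total polymerase II within hours of dosing and through the final day, alongside vehicle siblings. The earliest point with clearly reduced phosphorylation indicates the direction. Meanwhile, her paragraph should read: "Prolonged exposure raised expression. Kinase activity may have recovered, and the increase may be compensatory."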